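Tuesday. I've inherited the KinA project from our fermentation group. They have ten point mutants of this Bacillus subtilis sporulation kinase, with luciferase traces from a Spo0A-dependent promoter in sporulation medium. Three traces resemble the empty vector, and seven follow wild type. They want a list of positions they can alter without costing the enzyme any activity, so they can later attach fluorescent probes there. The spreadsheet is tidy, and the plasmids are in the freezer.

If I just send back those seven positions, I could be recommending changes that cripple the enzyme. The promoter only needs enough phosphorylated Spo0A, and a poor KinA might deliver that. Had they asked only which mutants still trigger the promoter, I'd be finished. They asked about activity, so I need to watch KinA phosphorylate itself.

Is there a cheaper way? More traces would hit the same ceiling. A Western can't distinguish a slow protein from a fast one. Turning expression down might uncover something, but I have no evidence that it would, and no known weak mutants to check it with.

So I'll blot the three failures to see whether they make protein, then purify everything, with the seven at the front of the queue. I need several wild-type preparations and a blank with the phosphoaccepting histidine swapped for alanine. KinA has no receiver domain, which spares me from mutating an aspartate in every construct.

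Next comes a wild-type pilot with [γ-32P]ATP to find where labeling is linear. One long incubation would just build a second ceiling. I'll then sample equal amounts of each protein across that stretch, run SDS-PAGE, and quantify the autoradiograph and Coomassie stain, at least three times over.

For each lane I'll subtract background and divide by protein. The number I want is the mutant's slope against time over the wild-type slope. I'll draw the line at half, admittedly arbitrarily, provided my wild-type preparations stay clear of it. Confidence intervals overlapping the line get no verdict.

Slow proteins go over the size-exclusion column in case they've aggregated. If one works in cells but looks dead in the tube, I'll suspect my preparation or sensitivity first.

The group gets both readouts. Reliably slow mutants mark important positions, however good their traces. Failed traces with normal rates need phosphotransfer, phosphatase and localization work. Only mutants passing both assays become candidates, and only for these conditions.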